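Can an assay work well and still conceal a requirement? Non-replicating virus particles, opened with a pore-forming peptide, make DNA with help from a stabilising molecule, IP6. At low peptide doses they manage without IP6, possibly because leftover membrane steadies the core. Higher doses expose the need. In general, one support looks optional while something else supplies its effect.

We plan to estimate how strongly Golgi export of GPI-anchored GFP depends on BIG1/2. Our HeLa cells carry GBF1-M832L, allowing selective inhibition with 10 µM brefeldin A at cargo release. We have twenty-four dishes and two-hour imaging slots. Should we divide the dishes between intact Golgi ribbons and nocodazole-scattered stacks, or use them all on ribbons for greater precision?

Total fluorescence likewise records success without identifying what supported it, so a substitute can pass unnoticed.

| Particles | Cells |
|---|---|
| Omitting IP6 | Inhibiting BIG1/2 |
| DNA yield | Golgi emptying |
| Possibly, residual membrane | Microtubule-dependent tubules |
| Raising the peptide dose | Adding nocodazole |

Ribbons alone would give a precise underestimate of the defect. The match is imperfect, because raising the brefeldin A dose is not the remedy here. The bypass needs its own drug.

Divide the dishes. When BIG1/2 are inhibited, apparently unsorted tubules keep draining the Golgi, so exit takes only about twice as long. Without microtubules, expect it to stop.

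- Run control and inhibited cells with and without 10 µM nocodazole, given four hours before release and maintained.
- Confirm that nocodazole alone permits export. Where fluorescence does not decline, report the fraction retained.
- In ribbon cells, co-release the normally separate cargo VSVG and look for shared tubules.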